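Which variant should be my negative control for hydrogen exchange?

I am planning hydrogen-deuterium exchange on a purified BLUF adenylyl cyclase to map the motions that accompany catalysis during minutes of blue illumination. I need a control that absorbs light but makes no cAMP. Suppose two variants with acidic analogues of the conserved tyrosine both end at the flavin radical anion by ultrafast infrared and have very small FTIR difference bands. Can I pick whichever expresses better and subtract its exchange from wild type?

First find out whether either makes cAMP under your lamp. If the control works, your subtraction could erase the motions you hope to map.

Those spectra cannot qualify a negative control. The cyclase OaPAC with 2,3-difluorotyrosine at residue 6 looks that way in vitro, yet is nearly as efficient as wild type under constant illumination. The mechanism is undecided, and another cyclase may or may not do likewise. In any protein, though, pulsed measurements can overlook a rare state that lasts long enough to accumulate, and difference spectra omit anything present in both samples.

Start with the comparison that settles your choice. Give both candidates and wild type saturating ATP, using 1 μM enzyme, and include a mixture without cyclase. Link pyrophosphate production to NADH consumption and monitor 340 nm. Run everything in darkness and under the continuous blue light planned for labelling.

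Next, calculate absolute rates above the blank. Equal light and dark rates are insufficient for your purpose, because a constitutively active enzyme gives those too. A candidate whose rate rises in light is photoactive and is also disqualified.

For anything active, run an ATP series and obtain both kcat and KM before giving it another role. A normal-looking ratio can hide a roughly twofold loss of turnover offset by a lower KM.

Then compare flavin absorption in the dark and with sustained light, trying about 500 μW at 455 nm for 20 s. Even a tiny red shift should make you suspicious of a supposed dead control. There is little evidence behind that shortcut, so let the rates decide.

Choose a variant that remains at blank level in both conditions while wild type responds, and state the detection limit. If neither qualifies, make a catalytic-site mutant and verify it the same way before starting the exchange work.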